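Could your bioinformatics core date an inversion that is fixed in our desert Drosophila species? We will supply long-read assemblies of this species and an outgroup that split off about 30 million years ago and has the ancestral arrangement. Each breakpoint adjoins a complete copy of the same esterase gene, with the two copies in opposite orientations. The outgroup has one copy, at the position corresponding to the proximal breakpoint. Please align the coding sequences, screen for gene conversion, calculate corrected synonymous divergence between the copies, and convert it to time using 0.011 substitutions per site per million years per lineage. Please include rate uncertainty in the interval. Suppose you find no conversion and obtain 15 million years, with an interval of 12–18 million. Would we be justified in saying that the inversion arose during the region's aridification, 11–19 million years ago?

An age of 15 million years corresponds to about 0.33 synonymous substitutions per site, since both copies accumulate changes. That is low enough for correction for repeated substitutions to be reasonably reliable, and the interval already includes uncertainty in the rate. Gene conversion would make the copies look too young. The negative screen reduces that concern, although an ancient event covering the whole gene could escape it.

What event started this clock? The copies began diverging when the gene duplicated, so the estimate dates the inversion only if duplication and inversion happened together. They can. Staggered breaks on either side of a gene, repaired as the intervening segment is inverted, leave oppositely oriented copies at the two breakpoints. This is an established mechanism in Drosophila and fits the assemblies described.

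However, oppositely oriented copies can also cause an inversion. The esterase could have duplicated to the distal site first, with recombination between the copies inverting the segment later. That history also leaves a copy at each breakpoint. The outgroup's single copy does not separate these explanations, because it only places the duplication within roughly the last 30 million years. Recombination does become less likely as copies diverge, which argues against a very long delay, but it needs only a short, well-matched stretch and supplies no firm limit.

Under the second history, the calculation could be entirely correct and the historical claim still wrong. A duplication 15 million years ago followed by an inversion 9 million years ago would give the same divergence, yet the inversion would postdate the aridification. The interval of 12–18 million years contains no allowance for that delay.

The analysis is worth doing, but the proposed statement is not justified by it alone. The result should be reported as the age of the duplication and an approximate upper limit on the age of the inversion. An origin during aridification remains plausible, and could be claimed with reasonable confidence only if the breakpoint sequences independently showed that one event produced both.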